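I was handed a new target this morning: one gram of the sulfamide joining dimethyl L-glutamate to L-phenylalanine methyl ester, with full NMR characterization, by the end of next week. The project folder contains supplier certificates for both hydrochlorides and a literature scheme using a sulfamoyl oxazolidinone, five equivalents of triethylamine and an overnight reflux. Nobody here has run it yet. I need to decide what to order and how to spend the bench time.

First, I will replace the hot, basic coupling with a cold one through the sulfamoyl chloride. Both partners have an acidic hydrogen at the stereocentre, so the folder's scheme could give me two diastereomers despite being published. Independent inversion of fractions p and q gives p(1−q) + q(1−p) of the unwanted one. A fifth inverted at each centre would cost me about a third of the product, with no change in mass to warn me.

I will activate the glutamate, which keeps the aromatic partner away from sulfuryl chloride altogether. Its hydrochloride goes into acetonitrile at about 2 M with 3.3 equivalents of that reagent and no base, for 24 hours at 60 °C or up to reflux. I need a trap for the acidic gases. Then I evaporate, stir with ether for an hour, filter, concentrate and use the residue directly.

For the coupling, I want that residue at about 0.14 M in dichloromethane with 1.1 equivalents of the phenylalanine salt. The flask goes into ice before any triethylamine is added. I will begin with 1.3 equivalents, knowing that neutralizing everything takes about 2.1, and recool to add more if it sticks. Thirty minutes at room temperature, washes with 1 M HCl and brine, and a column finish the job. I should order enough to lose nearly half overall.

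I also need the D-phenylalanine ester, to make a spiking reference that proves my HPLC separates the diastereomers. I will record the ratio before and after the column, since purification could disguise what the reaction did. Twinned α, β or carbonyl lines get quantified as a possible epimer. LC-MS will identify symmetrical byproducts, and chiral HPLC will cover enantiomeric purity.

There is little evidence behind this concern, and deprotonation is only the suspected cause, so the milder route still has to pass these checks.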